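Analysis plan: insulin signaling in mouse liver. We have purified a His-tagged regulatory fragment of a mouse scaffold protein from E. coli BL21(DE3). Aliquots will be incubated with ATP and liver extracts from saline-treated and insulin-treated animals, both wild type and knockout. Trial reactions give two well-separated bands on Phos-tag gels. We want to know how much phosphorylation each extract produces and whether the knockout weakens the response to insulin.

The usual analysis credits the whole slow band to the extract. However, E. coli can phosphorylate a recombinant protein, even one without a kinase domain, and Phos-tag cannot tell when a phosphate was attached. Such background would inflate activity, compress the fold response to insulin and possibly occupy the target sites. How often this happens is poorly established, so we will test each batch.

1. We will run the purified fragment, with and without phosphatase treatment, on Phos-tag and ordinary gels. A phosphatase-sensitive slow band seen only with Phos-tag indicates existing phosphorylation. If there is none, we will go to step 4.
2. We will treat the batch with untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Starting from six hours at 37 °C, a pilot will find the dose and time at which the slow band stops declining. We will include a mock incubation and watch for precipitation or degradation.
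3. We will repurify on Ni-NTA, because leftover phosphatase would oppose the kinases, and dialyze into kinase buffer without phosphate or EDTA. Before aliquoting, another Phos-tag gel will show what shift remains.
4. Using one batch throughout, we will start with 2 µg substrate, 30 µg extract protein and 50 µM ATP for three hours at room temperature. Controls will include a no-extract sample and complete reactions stopped at time zero.
5. We will calculate f = slow/(slow + fast) for each lane. **The primary outcome will be f(end) − f(zero)**, even for a treated batch, since dephosphorylation may be incomplete.
6. We will compare insulin with saline within each genotype on the same gel, check loading on an ordinary gel and confirm that phosphatase reverses the new shift.

The outcome will describe the balance of kinases and phosphatases in each extract, without identifying a particular enzyme.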